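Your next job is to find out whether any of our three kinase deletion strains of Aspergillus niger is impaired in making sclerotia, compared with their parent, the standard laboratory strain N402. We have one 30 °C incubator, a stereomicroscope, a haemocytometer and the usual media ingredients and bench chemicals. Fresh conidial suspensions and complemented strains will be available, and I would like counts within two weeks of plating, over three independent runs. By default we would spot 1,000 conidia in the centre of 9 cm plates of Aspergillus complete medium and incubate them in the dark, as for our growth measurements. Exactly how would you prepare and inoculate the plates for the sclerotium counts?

I need the parent to make sclerotia before I can detect an impairment. N402 on ordinary complete medium normally makes a conidiating colony with essentially none, even in the dark. The default would probably give zeros for every strain, and neither complementation nor three runs would rescue that comparison. I therefore need an inducing condition.

I recall that raisins and pre-frozen conidia induce sclerotia in some A. niger isolates, but fruit adds variability and the suspensions will be fresh. I also recall sclerotia forming in the compact colonies that grow on rich agar containing Triton X-100, particularly malt extract agar with about 1%. That suits our supplies, although I am unsure of the best concentration and how strongly N402 responds.

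Darkness and 30 °C are reasonable, so one incubator is enough. Detergent could selectively harm a kinase mutant, making poor growth look like a developmental defect. Spreading for separate colonies lets me see establishment and colony size alongside the counts, and the complemented strains will test whether a difference belongs to the deletion.

I would autoclave malt extract agar, mix in Triton X-100 to 1% v/v at about 55 °C without foaming, and pour 25 mL per 9 cm plate. I would count conidia with the haemocytometer, dilute to 1,000 per mL and spread 100 µL, using three plates per strain in each of three independently prepared runs. Plates would stay unsealed in the dark at 30 °C. I would count sclerotia under the stereomicroscope on days 7 and 14, expressing them per colony and recording colony diameter.

Because this recipe rests on memory, the main remaining risk is that N402 responds too weakly. I would first plate the parent alone at 0.1, 0.5 and 1% Triton, then run the comparison on spread Triton plates at whichever concentration gives plentiful sclerotia. If none does, zero counts in the mutants would say nothing about impairment.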